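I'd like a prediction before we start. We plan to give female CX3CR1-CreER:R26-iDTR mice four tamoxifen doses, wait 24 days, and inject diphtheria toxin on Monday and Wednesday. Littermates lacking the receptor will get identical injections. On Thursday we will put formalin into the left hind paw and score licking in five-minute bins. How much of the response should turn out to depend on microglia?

Reply. Most people would worry about side effects of the injections themselves, but your identically dosed littermates cover those.

I am more concerned that "microglia" here means whatever carries one marker. A label that seems exclusive in one setting often takes in other cells elsewhere, and the target inherits their reputation. In marrow cultures, the standard dendritic cell markers also select precursors that swallow antigen avidly, making dendritic cells look hungrier than they are.

Your extra cells are the macrophages of the dorsal root ganglia. Waiting spares blood monocytes and skin macrophages, but these still die, and they too can promote pain. You may well see less second-phase licking on Thursday, but the drop would probably overstate the microglial share, by an unknown amount.

Move both formalin and scoring to Saturday, three days after the last dose. Ganglion macrophages have regained their numbers by then, while spinal microglia are still mostly gone. An intact first phase cannot vouch for specificity, because macrophage depletion can give the same pattern. From the mice you test, stain dorsal horn and lumbar ganglia for Iba1, and paw skin for F4/80.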